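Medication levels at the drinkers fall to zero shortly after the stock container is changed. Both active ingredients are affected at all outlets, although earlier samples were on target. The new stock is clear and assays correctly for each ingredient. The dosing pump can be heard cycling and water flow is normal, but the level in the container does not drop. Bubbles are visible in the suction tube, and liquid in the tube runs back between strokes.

The pump has lost its prime, most likely because air entered during the container change. Liquid running back means that the suction side is leaking air or a check valve is not sealing, so repriming alone may not last.

Wear gloves, and isolate and depressurise the pump before opening any fittings. Then work through these checks:

- Make sure the pickup is submerged and upright, a few centimetres off the bottom, and that its foot valve did not come off in the old container.
- Look for a loose connection, displaced O-ring or split tube end, since moving the tube often disturbs these. Cut back or replace damaged tubing and refit it firmly.
- Rinse the foot valve and strainer in warm water, because dregs from the old container can hold the valve open. Replace it if the seal is worn or swollen.

To separate the faults quickly, remove the tube with its foot valve, fill it with water and hold it upright. Water draining from the bottom means the valve leaks. If it holds, suspect an air leak, usually where bubbles first appear during pumping.

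Refit the tube full, open the bleed valve if there is one, and run the pump until the air clears. A water-driven unit will need a downstream tap open. If it still won't draw, service the pump's check valves and dosing seal or diaphragm, using a spare pump or a tank mixed at drinking strength meanwhile.

Confirm the repair by drawing from a measuring jug. At 1%, it should take 100 mL for every 10 L of water delivered. Flush medicated water through to the furthest drinker before resampling, and ask the prescribing vet whether the gap warrants extending the course.

At future changes, stop the pump before lifting the pickup, then mark the new stock level and check that it has fallen within an hour.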